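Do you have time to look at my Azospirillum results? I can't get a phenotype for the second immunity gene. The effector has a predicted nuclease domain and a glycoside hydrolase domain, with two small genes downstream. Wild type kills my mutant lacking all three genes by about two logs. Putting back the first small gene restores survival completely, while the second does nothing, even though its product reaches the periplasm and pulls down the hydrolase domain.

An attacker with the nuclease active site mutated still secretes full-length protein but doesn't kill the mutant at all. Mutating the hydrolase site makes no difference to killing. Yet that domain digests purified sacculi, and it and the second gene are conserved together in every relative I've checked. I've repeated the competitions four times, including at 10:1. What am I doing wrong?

Your technique sounds fine, and the likely problem is the choice of target. Your nuclease-dead attacker shows that the hydrolase doesn't measurably kill this target, so the second gene has nothing to rescue. More repeats won't change that. Its location, binding and conservation still make it a good immunity candidate, so repeat the mapping in a second species.

My best bet is that the hydrolase matters against other species, while your Azospirillum tolerates the delivered dose, perhaps through modified peptidoglycan, efficient repair or another immunity gene. Alternatively, it may help the nuclease cross the wall in certain targets without being lethal itself.

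First check that E. coli is susceptible by expressing the hydrolase domain alone with a periplasmic signal peptide, under arabinose control. Put the second gene or empty vector on a compatible plasmid, and include catalytically dead and cytoplasmic versions of the domain. Maintain everything on 0.2% glucose, then spot dilutions on 0.002 to 0.2% arabinose, using both normal and salt-free LB, since low osmolarity exposes wall damage. Toxicity that needs the active site and is relieved by the second gene would demonstrate protection, though not delivery. Blot for the hydrolase to check that rescue isn't just lower expression.

For competitions, delete or inactivate the attacker's other antibacterial effectors, since foreign prey lack immunity to them and their killing would mask yours. In that background, the double active-site mutant should still secrete but kill no more than a secretion-dead strain. Then test the intact effector and each single mutant against E. coli carrying empty vector, either small gene or both. If I'm right, only the second gene will protect against the nuclease-dead version, and protection from the intact effector will need both. Try a few root isolates if E. coli resists. Comparing the intact effector with the hydrolase mutant on the same panel also tests for a helper role.

Alongside that, add the purified second protein to your sacculus digest at roughly 0.5, 1 and 5 times the molar amount of enzyme, since binding alone doesn't establish inhibition. If your sacculi came from another species, compare them with Azospirillum's own. Poor digestion of yours would point to a resistant wall, while good digestion would favour limited delivery, repair or redundant protection.

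If no target responds but the inhibition works, you can still report an active hydrolase with a cognate inhibitor, in an effector whose killing under these conditions comes from the nuclease.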